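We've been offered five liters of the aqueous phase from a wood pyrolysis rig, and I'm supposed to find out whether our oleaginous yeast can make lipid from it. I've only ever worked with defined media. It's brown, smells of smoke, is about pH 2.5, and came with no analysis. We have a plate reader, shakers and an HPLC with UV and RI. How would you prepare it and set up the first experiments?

I'd neutralize and detoxify a small portion, then find how much the yeast tolerates. The likely foods are acetate and perhaps levoglucosan, while phenolics, furans and small aldehydes will probably make it toxic even when diluted.

Mix the stock and refrigerate or freeze it in portions. In a fume hood, decant 500 mL away from any tar and split it three ways. Bring one part to pH 6 with NaOH. Overlime the others with calcium hydroxide to pH 10 for an hour, filter and adjust to 6, then treat one of those with 2 to 5% activated carbon. Filter sterilize all three.

Run each on the HPLC, using an organic acid column with RI for acetate, formate and levoglucosan, and C18 at 280 nm for furans and phenolics. Many yeasts can't use levoglucosan, so if it's abundant, try acid hydrolysis to glucose.

Test 0, 1, 2, 5, 10, 20 and 40% in buffered defined medium, with and without glucose, to separate toxicity from usable carbon. Use triplicates for three to five days, with uninoculated blanks at each dilution for the color.

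Take the best conditions into flasks at a C:N ratio near 60, alongside a matched acetate control. Measure substrate use, dry weight and extracted lipid, and watch the pH, which rises as acetate disappears. If only low doses work, grow biomass first and feed gradually.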